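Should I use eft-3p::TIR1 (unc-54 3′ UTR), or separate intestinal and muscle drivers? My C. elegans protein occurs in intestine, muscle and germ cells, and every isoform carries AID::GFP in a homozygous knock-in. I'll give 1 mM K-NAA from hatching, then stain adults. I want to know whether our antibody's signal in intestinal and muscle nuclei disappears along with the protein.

An untagged isoform is the usual worry, but you have tagged them all.

You are also relying on a tool that may be less exclusive than advertised, rather as genes used to identify bile-converting gut bacteria probably match other bacteria too. This driver can deplete germline proteins, probably through weak TIR1 expression there. Labs disagree, so anyone locating a protein's site of action should measure germline levels and compare tissue drivers.

That mistake, though, requires an outcome that germline loss could explain. You are comparing antibody signal with GFP inside the same somatic nuclei, and what germ cells retain can't change that comparison.

Use eft-3p, which covers both tissues in one strain. Stain alongside tagged worms lacking TIR1, use identical exposures, and see whether both signals vanish together.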